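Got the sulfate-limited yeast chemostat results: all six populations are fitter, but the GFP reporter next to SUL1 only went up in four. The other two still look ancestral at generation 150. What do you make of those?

I would still suspect SUL1 amplification in those two, because it is such a reproducible response to sulfate limitation and GFP only reports it indirectly. There are three possibilities to check:

- Amplified cells may still be a minority, which a median would hide but which could take over during a fitness assay. Look for a bright tail in the flow distributions after correcting for cell size.
- SUL1 may have amplified without a working reporter. These amplicons usually span many kilobases and should include GFP, but a breakpoint between the genes or a damaged reporter would uncouple them.
- The populations may have adapted another way, through a SUL1 promoter mutation, changes elsewhere, or better retention in the vessel. Check for clumping and wall growth.

The quickest test is genomic qPCR or ddPCR for SUL1, GFP and a control on another chromosome. Run each population and about eight clones from each, with the ancestor and a bright population as controls. Extra SUL1 with single-copy GFP means the amplicon excludes the reporter, while extra copies of both in a dim clone point to a reporter expression problem.

If both are single copy, confirm the clones' advantage in sulfate-limited competition and sequence two or three per population. Freeze samples now and, if the chemostats are still running, give them another 50 generations, since a late amplification may yet sweep.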